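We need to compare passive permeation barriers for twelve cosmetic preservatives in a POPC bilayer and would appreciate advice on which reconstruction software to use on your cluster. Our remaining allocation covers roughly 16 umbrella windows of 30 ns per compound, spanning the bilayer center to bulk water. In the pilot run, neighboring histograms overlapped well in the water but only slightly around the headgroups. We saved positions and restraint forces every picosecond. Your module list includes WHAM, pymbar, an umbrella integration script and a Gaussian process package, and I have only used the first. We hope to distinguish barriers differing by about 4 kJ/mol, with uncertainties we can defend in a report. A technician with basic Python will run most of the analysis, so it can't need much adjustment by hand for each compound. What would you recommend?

I would use the Gaussian process package, provided it can fit mean restraint forces and infer their noise level. That approach tolerates weak overlap and includes the uncertainty from interpolating between windows. Set up one script as follows.

1. Keep 16 windows, but move two or three from the water to the headgroups, retaining a flat bulk reference. Force constants of 500 to 1,000 kJ/mol/nm² are typical.

2. Discard about the first 10 ns, checking for drift on your bulkiest compound. Calculate each window's mean position and force, with errors from block averaging, since frames 1 ps apart are strongly correlated.

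3. Fit the free energy gradients with a squared exponential kernel. Start with a length scale near 0.4 nm and keep it within fixed bounds, say 0.2 to 1 nm, so nobody tunes by hand. Infer it together with the amplitude and one noise variance shared by all forces. Block errors omit kernel mismatch, so fixing the noise at those values can make the fit shorten its length scale and chase scatter. Sample these parameters if the package allows, since optimizing tends to understate uncertainty.

4. Draw about 1,000 profiles across the parameter samples, measure the barrier in each using one definition throughout, and report the mean and 95% interval, which may still be somewhat narrow. Preservatives often have an interfacial well, so state whether you measure from there or from water.

5. Automatically flag compounds whose barrier shifts by more than about 2 kJ/mol between halves of the retained data, or disagrees that much with umbrella integration. Also flag a length scale at its lower bound or inferred noise well below the block errors.

To resolve 4 kJ/mol reliably, you need standard errors near 1 kJ/mol per barrier. That may be beyond 30 ns for some compounds, because slow reorientation and headgroup rearrangement can cause errors that no reconstruction detects. Repeat one compound from independent starting structures, even at the cost of slightly shorter water windows, and report unresolved pairs as ties.

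If the package cannot take gradients or is awkward to automate, use umbrella integration with block bootstrapping, which needs almost no tuning but can miss features between windows. WHAM and pymbar both depend on overlap, so they become good choices only if you close the headgroup gaps. Try the whole script on your pilot data before spending the allocation.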